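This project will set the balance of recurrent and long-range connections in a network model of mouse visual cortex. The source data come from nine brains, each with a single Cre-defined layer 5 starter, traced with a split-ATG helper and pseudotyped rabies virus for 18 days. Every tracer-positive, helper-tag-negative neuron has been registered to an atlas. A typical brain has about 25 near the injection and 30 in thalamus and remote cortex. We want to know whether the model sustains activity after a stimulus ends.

Counts of this kind mix synaptic labelling with direct tracer entry near the injection. Split-ATG helpers still leak some TVA without Cre, producing tag-negative cells that can rival one starter's local inputs while remote regions stay clean. Raw counts would therefore give the model too much recurrence and could create persistent activity artificially.

Before fitting, we will prepare several no-Cre mice with identical batches, doses, coordinates, sampling and 18-day survival, and verify that they lack distant labelling. With L denoting local non-starter cells, D distant cells and B local control cells, the central estimate will be (mean L − mean B)/mean D. We will bootstrap animals in both groups and carry that interval through the simulations.

We will then rerun the model using each brain's (L − Bmax)/D, where Bmax is the largest control count. Brains at or below Bmax will be retained, reported as indistinguishable from background, and simulated without local connections. Persistence will be claimed only if it survives this test. Because tracing samples inputs incompletely and perhaps unevenly, even corrected ratios will constrain the model only loosely.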